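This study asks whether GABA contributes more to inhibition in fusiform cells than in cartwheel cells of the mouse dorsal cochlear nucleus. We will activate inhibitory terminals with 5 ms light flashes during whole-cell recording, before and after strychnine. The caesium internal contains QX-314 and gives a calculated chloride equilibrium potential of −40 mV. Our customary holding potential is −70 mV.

The primary outcome will be g_GABA/(g_GABA + g_gly), calculated from slope conductances in each cell. Current fractions at −70 mV could create or conceal a difference between cell types, because the two components can reverse 10–15 mV apart and as much as 30 mV below the chloride prediction.

We will deliver flashes 600 ms into 800 ms steps spanning −105 to +15 mV in randomized 10 mV increments. Four repeats, with trials 10 seconds apart, will be collected in control, strychnine, and strychnine plus gabazine, which should abolish the response.

After subtracting a cubic fit to the surrounding baseline, we will average current 4–20 ms after flash onset. Voltage will be corrected as:

V = command − junction potential − total current × uncompensated series resistance.

Splines will describe the GABA curve (strychnine) and glycine curve (control minus strychnine at matched V). Their slopes at −60 mV will supply the conductances.

Because separated reversals are not found consistently across laboratories, we will check and report both zero crossings for every cell.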